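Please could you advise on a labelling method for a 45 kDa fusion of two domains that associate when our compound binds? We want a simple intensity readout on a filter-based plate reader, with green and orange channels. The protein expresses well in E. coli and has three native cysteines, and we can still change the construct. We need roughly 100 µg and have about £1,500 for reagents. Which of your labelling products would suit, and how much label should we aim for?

I'd use FRET, with SNAP-tag at one end and HaloTag at the other. This gives one dye per site and leaves your cysteines alone.

- Choose a green HaloTag ligand, such as Alexa Fluor 488, and an orange SNAP substrate, such as SNAP-Surface 549. Small packs should fit your budget, but check current prices.
- Label about 300 µg to cover losses, using 5 µM protein, 10 µM of each dye and 1 mM DTT for an hour at room temperature. Remove free dye by gel filtration.
- Aim for 0.8 to 1 of each dye per protein, then excite green and read the orange/green ratio.

The tags add about 53 kDa. If they hinder association or the response is small, replace exposed cysteines and label two introduced ones with maleimides.

Alternatively, test one N-terminal ATTO520 followed by the more tryptophan-rich domain, which may brighten modestly if binding relieves tryptophan quenching. In that design, avoid a second dye in the linker, which can add quenching that binding doesn't release.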